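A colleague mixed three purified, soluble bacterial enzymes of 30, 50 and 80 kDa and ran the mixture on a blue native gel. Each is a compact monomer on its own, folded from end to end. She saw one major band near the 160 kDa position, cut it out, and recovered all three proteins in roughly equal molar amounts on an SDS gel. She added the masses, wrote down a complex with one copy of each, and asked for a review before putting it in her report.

Her assignment is reasonable, and she can go ahead.

Adding masses becomes unreliable when a component is disordered. Such a protein can carry a complex well above its expected position, or form its own oligomers that happen to share a band with something else. Membrane proteins bring a similar difficulty because detergent and lipid change their migration. In those cases, a band has to be assigned against purified components and reconstituted complexes run under matching conditions.

Her proteins, however, are soluble, fully folded, compact monomers. There is no extended chain to slow the complex, no sign of a subunit that builds ladders, and no membrane surface carrying lipid. The mixture also contains only what she put in. The ordinary reasoning applies, and I checked it in four steps.

1. Confirm the estimated size. Plot the logarithm of marker mass against migration distance and read off the band, treating 160 kDa as approximate.
2. Confirm the contents. The excised band contains all three enzymes, and none of these monomers would be expected that high by itself.
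3. List the sums. The pairs give 80, 110 and 130 kDa, and each leaves one detected protein unexplained. One copy of each gives 160 kDa, while two of each gives 320 kDa.
4. Check the proportions. Divide each SDS band's intensity by that protein's mass. Staining is only roughly quantitative, but her similar molar amounts favor 1:1:1 over combinations with extra copies.

The report should say that the band is consistent with a 1:1:1 complex, name the gel system, and call the size an apparent mass. She does not need to build a panel of subcomplex standards for that claim.

Labs have mixed experience with how closely native markers track mass, so she should check that a familiar compact protein runs where expected in her system.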